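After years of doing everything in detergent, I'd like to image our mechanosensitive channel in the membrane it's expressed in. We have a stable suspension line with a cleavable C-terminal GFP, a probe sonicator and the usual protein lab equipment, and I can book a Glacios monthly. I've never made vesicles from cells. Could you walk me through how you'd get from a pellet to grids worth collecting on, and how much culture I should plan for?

I'd sonicate the cells, capture the vesicles on anti-GFP nanobody resin and clean them up by size exclusion. Provided the C-terminus is cytoplasmic, this selects inside-out vesicles containing your channel. Plan on 2 to 4 litres per preparation, after a 200 ml pilot followed by GFP fluorescence.

Working cold and without detergent, Dounce the pellet in about five volumes of 20 mM HEPES pH 7.4, 300 mM KCl, protease inhibitors and nuclease. Sonicate on ice at low power for about two minutes total, in short pulses with rests. Spin twice at 12,000 g for 10 minutes, and avoid pelleting the vesicles, which encourages clumping.

Bind to 1 ml of resin for two hours, wash thoroughly and release with your protease. Concentrate to 0.5 ml, spin briefly and run on a Superose 6 Increase 10/300 in the same buffer. Even well-washed eluate can image poorly, and the column can greatly improve contrast and distribution, probably by removing protease and small debris. Pool the void peak (about 8.5 to 9 ml), concentrate gently to an A280 of roughly 2 and freeze straight away. Check negative stain before booking time. If ribosomes dominate, pass the lysate through Q Sepharose before binding, checking GFP recovery.

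Apply 3 µl to glow-discharged R1.2/1.3 gold grids, wait a minute, blot manually, reapply, then blot for 3 to 5 seconds and plunge. Freeze some with graphene oxide or 2 nm carbon too, as insurance against empty holes. Collect when you see several separate vesicles per image, mostly under 100 nm, with recognisable channels.

This route includes internal membranes and imposes curvature that may affect gating. If either matters, try NEM-induced plasma membrane blebs, which need more culture.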